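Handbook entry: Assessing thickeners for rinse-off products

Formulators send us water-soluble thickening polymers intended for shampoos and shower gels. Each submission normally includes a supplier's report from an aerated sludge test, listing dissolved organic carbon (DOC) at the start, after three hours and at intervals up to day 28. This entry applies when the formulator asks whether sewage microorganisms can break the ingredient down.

Most people would first confirm good recovery at three hours and then quote the final DOC loss as biodegradation. That can overstate it badly, since chain fragments formed during the following weeks may settle onto biomass or glass without being oxidized. Record the supplier's value as removal only, and proceed as follows.

1. Aerate fresh sludge overnight and wash it, to reduce background respiration.
2. Use 100–500 mg solids/L and 2.5–4 mg solids per mg thickener carbon. This preserves the generous conditions of an inherent test.
3. Seal replicate test, blank, reference and toxicity bottles with pressure sensors and sodium hydroxide traps. Trapping CO₂ lets pressure track oxygen.
4. Size the headspace for the thickener's whole demand plus roughly 1–1.3 mg O₂ per mg solids, checked against blanks. Oxygen starvation would mimic persistence.
5. Incubate for 28 days at a constant 22–25 °C in darkness, because temperature drift and photosynthesis distort the readings.
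6. Measure opening and closing DOC in those same bottles. This pairing matters most, as it reveals carbon that vanished without being respired.
7. Compute grams of oxygen as 32ΔPV/(8.314T), with ΔP in pascals, headspace V in cubic metres and T in kelvin. Subtract the blank and express the remainder as a percentage of the dose's theoretical oxygen demand, or its measured chemical oxygen demand if composition is uncertain.
8. Verify that the run is sound: reference at 60% within 14 days, blanks no higher than 150 mg O₂/L, replicate relative standard deviation no higher than 20%, and final pH 6.0–8.5. Reduce loading if blanks fail.
9. Conclude from oxygen. A gap of around 10–20 points reflects growth. A far larger one with oxygen below 60% warrants testing monomers and residues.

Some soluble polymers pass by both measures, and the evidence is too thin for any correction factor. Label results as coming from an unstandardized procedure that cannot establish degradation of every constituent.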